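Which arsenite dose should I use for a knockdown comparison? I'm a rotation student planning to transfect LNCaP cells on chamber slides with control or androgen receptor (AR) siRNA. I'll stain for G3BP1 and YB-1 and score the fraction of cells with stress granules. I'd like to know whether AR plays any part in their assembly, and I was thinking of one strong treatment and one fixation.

Use 20 µM after 24 hours of enzalutamide, starting at 10 µM, and fix at 30, 60 and 75 minutes. Only the combination induces granules. Knockdown cells lag early but catch up by 75 minutes, and arsenite above about 100 µM erases the difference.

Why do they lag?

That is unsettled. Briefly degrading AR protein doesn't reduce granules, so its mRNA might support assembly. However, the lag rests on one siRNA and could reflect off-target effects or prolonged AR loss. Confirm it with an independent siRNA before attributing it to AR.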